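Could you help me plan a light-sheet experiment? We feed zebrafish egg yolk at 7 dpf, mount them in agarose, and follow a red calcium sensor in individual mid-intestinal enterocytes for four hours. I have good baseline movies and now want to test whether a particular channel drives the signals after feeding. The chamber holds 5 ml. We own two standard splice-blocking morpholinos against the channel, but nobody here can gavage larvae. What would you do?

Put the larvae in fish water containing 20 µM of your existing morpholino at 6 dpf, a full 24 hours before the meal. That is all the delivery you need. Pinocytic enterocytes in the mid-intestine collect the oligo from the lumen, and enough avoids endosomal confinement to cause a useful, partial knockdown. A dose injected at the one-cell stage would have little effect left by your imaging day.

Then proceed as follows.

1. Run siblings in matched control oligo. If the channel is a stable protein, extend exposure to about 48 hours and image both groups at 8 dpf.
2. Maintain 20 µM during feeding, in the agarose, and in the chamber, which will take 100 nmol. Persistence after washout has not been established, so avoid perfusing with plain water.
3. Choose your field using pilot larvae soaked in fluorescein-tagged oligo. Confirm the location by histochemistry after two hours in 10 mg/ml horseradish peroxidase. Analyse only cells in this segment, because including anterior cells would dilute any effect.
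4. Measure the loss of normal transcript. Dissect 50–100 guts each from tagged-target and tagged-control groups, sort the fluorescein-positive cells, and compare them by quantitative RT-PCR. The evidence for soaking is still narrow, so your channel needs its own validation.
5. Test the setup on a gut GFP line with 48 hours of anti-GFP morpholino, left untagged so that fluorescein cannot obscure the result. Subtract area times mean background from integrated density, and expect a partial fall relative to controls.
6. Repeat the calcium recordings with your second oligo and at doses on either side of 20 µM, treating each larva as one replicate.
7. Check intake and transit in unmounted siblings using food with fluorescent microspheres, since a smaller meal could also weaken the signals.

If the traces do not change, enough channel may remain to sustain them. Settling that would take a genetic knockout.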